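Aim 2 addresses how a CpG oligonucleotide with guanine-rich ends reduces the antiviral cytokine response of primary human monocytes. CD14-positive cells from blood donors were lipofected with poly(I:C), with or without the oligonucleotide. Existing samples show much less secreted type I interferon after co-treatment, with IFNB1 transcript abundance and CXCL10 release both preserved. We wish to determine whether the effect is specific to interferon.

Specificity will be judged from translation measurements. Preserved CXCL10 is an inadequate control because its mRNA can remain translated while most protein synthesis stops.

Each donor will supply untreated cells and stimulated cells receiving equal masses of either the oligonucleotide or a control with thymines in place of the terminal guanines. Viability will be recorded throughout, and several oligonucleotide batches will be tested.

The primary endpoint is polysome abundance about eight hours after transfection. Following addition of 100 µg/ml cycloheximide, cytosolic lysates will be resolved on 10–50% sucrose gradients and monitored at 254 nm. Four fractions will each receive equal foreign RNA before extraction and RT-qPCR. A transcript's share in a fraction will be 2^(Ct_spike − Ct_target) divided by the sum of those values across fractions.

Polysome loss with lighter IFNB1 and heavier CXCL10 will be reported as global shutdown with selective escape, whatever the eIF2α or S6 phosphorylation status. Direct evidence for this behavior comes from THP-1 cells, so our profiles must establish it in primary cells. Normal profiles will prompt tests of secretion, stability and assay interference.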